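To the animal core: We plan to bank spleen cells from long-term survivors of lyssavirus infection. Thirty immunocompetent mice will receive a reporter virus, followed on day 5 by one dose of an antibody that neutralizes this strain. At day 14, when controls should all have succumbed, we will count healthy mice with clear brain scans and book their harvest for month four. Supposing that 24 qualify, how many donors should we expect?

A mismatch between antibody and virus is the obvious threat to yield, but yours neutralizes the strain. The weak point in the forecast is that it uses a count taken under temporary protection to predict what remains afterwards. While a restraint lasts, cases that will relapse look the same as cases that are controlled for good.

On day 14 your antibody will still be circulating, and virus may be multiplying at the injection site. Lasting control may depend on each mouse's own immunity, so 24 is a ceiling, and the bank could fall well short of it.

We can't give a firmer number, because outcomes differ between laboratories. One dose sometimes just defers disease in normal mice, with virus resurging two to three weeks after treatment and deaths occurring beyond two months after infection. Neither a clear scan nor outlasting the controls excludes that.

Please measure the yield in a first cohort followed for the full four months, with repeated imaging of the injection site, spine and brain. Add day-2 and day-4 dosing groups and tally them separately. We would expect earlier treatment to save more mice, although limited evidence points the other way. Then book harvests from the fraction alive at month four.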